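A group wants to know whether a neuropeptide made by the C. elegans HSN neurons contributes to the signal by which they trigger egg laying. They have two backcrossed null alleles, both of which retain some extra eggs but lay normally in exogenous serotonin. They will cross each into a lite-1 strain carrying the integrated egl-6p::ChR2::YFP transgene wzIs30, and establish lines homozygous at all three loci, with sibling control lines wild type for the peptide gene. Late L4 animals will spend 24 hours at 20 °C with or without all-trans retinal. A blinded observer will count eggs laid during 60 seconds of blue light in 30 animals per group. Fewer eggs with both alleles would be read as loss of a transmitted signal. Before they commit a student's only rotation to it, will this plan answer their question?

Two backcrossed alleles and sibling controls make an unrelated mutation an unlikely explanation for any deficit. The lite-1 background and the groups without retinal deal with responses to blue light itself. A shortage of eggs is also unlikely, since the mutants retain extra ones, which would tend to conceal a deficit. Normal laying in serotonin shows that the vulval muscles can contract and the eggs can pass.

Serotonin, however, acts directly on those muscles and works even without HSNs. It therefore says nothing about whether the neurons are present and connected. An animal whose HSN axons miss the vulva would retain eggs, respond to serotonin and lay little under blue light, exactly like an animal lacking a transmitted signal.

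Is such a defect plausible here? The peptide could influence development, and the stimulating transgene adds its own risk. Integrated arrays usually carry many copies, and homozygosity doubles the dose of both a foreign membrane protein and whatever the insertion disrupts. That may disturb the neuron being studied. Sibling controls share this burden, but if it disables some HSNs, they too will contribute zeros and shrink the contrast. If it affects the mutants more, both alleles could give the predicted reduction for a developmental reason. Omitting retinal would reveal neither problem, because those animals should lay few eggs in a minute regardless.

The egg counts alone cannot separate these explanations, but the YFP tag makes the anatomy cheap to inspect. Normal axons would not prove normal synapses, although they would remove the most obvious alternative. How often defects will occur in these lines cannot be predicted from the facts given.

The rotation is worth committing, with one addition. HSN position, brightness and axon contact with the vulva should be scored blind, beginning with the parent strain and continuing in each new line. If defects appear, the assay should use transgene heterozygotes with verified anatomy. Fewer eggs from both mutants with intact HSNs would then be good evidence that the peptide contributes to the signal.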